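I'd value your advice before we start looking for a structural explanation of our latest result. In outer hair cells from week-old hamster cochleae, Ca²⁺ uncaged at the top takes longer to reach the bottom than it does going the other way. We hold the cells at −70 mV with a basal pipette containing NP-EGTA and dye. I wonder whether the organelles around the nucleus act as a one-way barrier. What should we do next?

Your slow direction points straight at the pipette. It continually supplies Ca²⁺-binding cage, probably forming a sink that could mimic your barrier. That mechanism is inferred, so test the asymmetry without any electrode first.

Bathe fresh explants in DMEM with 20 µM NP-EGTA AM, 20 µM Fluo-4 AM, and 250 µM sulfinpyrazone (40 minutes, 37°C). After washing, flash either end of intact cells and fit distance against time to half-peak. You lose known concentrations, so match batches and amplitudes. Pursue the anatomy only if the difference persists.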